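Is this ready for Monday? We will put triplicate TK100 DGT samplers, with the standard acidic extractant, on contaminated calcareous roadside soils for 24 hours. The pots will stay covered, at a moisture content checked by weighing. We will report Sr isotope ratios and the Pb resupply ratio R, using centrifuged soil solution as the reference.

Drying would be most people's concern, but covering and weighing the pots deals with that. My reservation is that your binder reacts with the sample it is meant to observe. Whatever a binder discharges is most concentrated at the contact surface, exactly where the analyte is collected, so it can boost local release while the bulk looks unchanged.

TK100 discharges protons, which probably detach sorbed Pb. Your R is liable to overstate what these verges supply unaided, and you cannot count on carbonate to prevent that.

Make one addition before you start. TK100 puts Pb concentrations and R at about three to ten times the Chelex figures. The worst excess goes with weak buffering, but even calcareous soil can show about threefold. Add triplicate Chelex samplers to each soil, under the same conditions, and report Pb resupply from those. Your TK100 set remains right for Sr isotopes. If Chelex cannot arrive by Monday, postpone, or label the Pb values as upper bounds.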